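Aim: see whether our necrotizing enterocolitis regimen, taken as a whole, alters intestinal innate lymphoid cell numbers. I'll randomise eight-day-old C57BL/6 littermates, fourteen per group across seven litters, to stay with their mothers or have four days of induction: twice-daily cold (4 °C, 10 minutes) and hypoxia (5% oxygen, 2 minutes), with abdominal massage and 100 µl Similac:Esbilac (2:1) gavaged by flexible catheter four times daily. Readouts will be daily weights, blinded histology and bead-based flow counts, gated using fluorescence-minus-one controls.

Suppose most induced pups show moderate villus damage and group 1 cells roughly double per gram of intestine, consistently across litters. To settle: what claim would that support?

My first thought is the gavage. Sixteen catheter passes in pups this small could cause injury or stress and shift immune populations. The catheter doesn't reach the intestine, so I doubt direct trauma explains widespread villus damage, though handling stress could contribute. But the question concerns the whole regimen, and gavage belongs to it, along with formula, separation, cold and hypoxia. Even a large contribution would be part of the effect being measured, so dam-reared littermates are the right comparison.

Next I wonder about the denominator. Induced pups will probably grow less, and a lighter intestine raises cells per gram without adding any cells. To explain a doubling entirely, though, intestinal mass would have to be about half that of controls. With four days of treatment and moderate damage, I'd expect a smaller deficit, which could inflate the ratio but is unlikely to account for it. The tissue weights already needed for the calculation will show this, and if the whole intestine or a defined segment is weighed, they will give total counts too.

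So, with randomisation within litters and agreement across them, I'd claim that this four-day regimen causes moderate villus injury in most pups and roughly doubles intestinal group 1 innate lymphoid cells per gram, relative to dam-reared littermates. I'd report totals alongside that figure. The result wouldn't identify which component is responsible or show that these cells cause the injury, but it does answer the stated aim.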